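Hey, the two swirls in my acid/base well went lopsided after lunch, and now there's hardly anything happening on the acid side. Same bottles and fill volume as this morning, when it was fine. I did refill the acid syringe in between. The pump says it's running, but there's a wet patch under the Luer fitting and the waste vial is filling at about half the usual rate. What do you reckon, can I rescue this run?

Probably, yes. The Luer is almost certainly leaking after the refill, and half the waste flow suggests hardly any acid is reaching the well.

Pause both pumps and, with gloves and goggles on, clean up the patch as acid. Clamp the line, reseat the fitting, and replace it if it's cracked. Unclamp and prime into waste until there are no bubbles. If it leaks again or the pump strains, look for a kink or blocked tip.

Restart and check that the fitting stays dry and the waste rate recovers. The well will have drifted basic, so allow about three volume changes, or refill it if that's quicker or the swirls stay lopsided. Keep this morning's data, exclude everything from the refill until recovery, and treat the rest as a new segment.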